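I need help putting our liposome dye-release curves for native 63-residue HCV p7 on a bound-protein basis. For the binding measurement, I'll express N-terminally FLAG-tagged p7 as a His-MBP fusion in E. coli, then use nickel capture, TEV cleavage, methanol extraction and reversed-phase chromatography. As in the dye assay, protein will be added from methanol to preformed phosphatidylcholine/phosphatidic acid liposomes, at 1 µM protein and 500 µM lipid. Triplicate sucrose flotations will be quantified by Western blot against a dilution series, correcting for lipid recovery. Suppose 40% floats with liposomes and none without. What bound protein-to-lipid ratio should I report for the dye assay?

The arithmetic gives 0.4 µM bound protein per 500 µM lipid, or 1:1,250. If that figure proved wrong despite clean controls, the likeliest cause would be that binding was measured with FLAG-p7 while dye release was measured with native p7. The liposome-free gradient, dilution series and lipid correction all validate the tagged measurement, and none tests that substitution.

The difference could be substantial. FLAG adds eight residues, seven of them charged, with a net charge of about −3, to a hydrophobic protein of only 63 residues. That can cancel or reverse its modest positive charge, weakening attraction to phosphatidic acid. The tag should also increase solubility, and on dilution from methanol the bound fraction depends on competition between insertion and aggregation. These effects could act in opposite directions, with no reason to cancel. Since only 40% floats, binding is far from complete, and a twofold shift either way is plausible.

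The ratio of 1:1,250 should therefore be reported only for FLAG-p7. The native bound ratio cannot be established without repeating the flotation with the untagged dye-assay preparation, quantified by reversed-phase HPLC or a p7 antibody against native standards. Until then, the curves should be labelled with the added ratio of 1:500, which is also the upper limit for bound protein.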